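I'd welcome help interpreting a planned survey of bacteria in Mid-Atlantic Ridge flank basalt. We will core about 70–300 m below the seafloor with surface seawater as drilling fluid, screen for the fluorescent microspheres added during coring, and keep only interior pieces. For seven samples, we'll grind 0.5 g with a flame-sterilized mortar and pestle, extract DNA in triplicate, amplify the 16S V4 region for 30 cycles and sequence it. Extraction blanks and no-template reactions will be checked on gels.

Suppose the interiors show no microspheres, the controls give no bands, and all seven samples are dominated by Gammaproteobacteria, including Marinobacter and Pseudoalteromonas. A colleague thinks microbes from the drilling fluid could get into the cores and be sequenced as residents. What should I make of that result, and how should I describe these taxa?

The colleague's concern is reasonable because this basalt holds so little biomass. At roughly 10,000 cells per gram or fewer, tens of microlitres of surface seawater could rival the residents in a sample. Both genera also occur in seawater, so their names alone cannot settle their origin.

Two observations weigh against intrusion. Cell-sized microspheres should enter many of the same cracks as bacteria, so their absence from interiors is meaningful, provided beads on the core exteriors confirm delivery. Also, open-ocean surface water is typically rich in SAR11 and cyanobacteria, with these two genera in the minority. Simple carryover should reproduce that profile. Selective growth in the drilling system or during storage could alter it, but those cells would still have to dominate all seven interiors without accompanying beads. That is possible, though less likely, particularly if the cores are frozen promptly.

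Reagent DNA is another candidate, since a blank can lack a band and still yield reads. However, if samples amplify visibly while blanks do not, reagents probably contribute a minority, and these marine genera are not typical kit contaminants. Sequencing the blanks matters mainly for interpreting rare taxa.

The likeliest reading is therefore that the dominant sequences came from the rock, where seawater circulation makes such organisms plausible. They can be described as "basalt-associated taxa, probably resident, detected in core interiors with no tracer evidence of drilling-fluid intrusion". Comparing sequence variants with saved drilling fluid would strengthen that attribution. The DNA alone does not establish activity or metabolism.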